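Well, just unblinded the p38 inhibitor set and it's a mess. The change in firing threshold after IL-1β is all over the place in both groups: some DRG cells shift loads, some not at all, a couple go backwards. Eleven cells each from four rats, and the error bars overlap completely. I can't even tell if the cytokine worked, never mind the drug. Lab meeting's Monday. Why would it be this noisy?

My best bet is that you've sampled a mixture of responsive and unresponsive neurons, with some drift on top. IL-1β sensitises only some DRG cells, so eleven per group could easily hide a real effect. For now, the drug result is inconclusive.

I'd check these in order:

1. The cell types may differ. Plot each change against capacitance or diameter. If the big shifts cluster in small cells, restrict the next set to those under about 30 µm, with IB4 labelling or a final capsaicin application to classify them.
2. The recordings may drift, which could explain the backwards cells. Plot the change against changes in access, input resistance and resting potential. Next time, require three stable baseline measurements from a fixed potential, and use perforated patch if vehicle alone drifts.
3. The measurement may be too coarse. If threshold means rheobase, 50 pA steps are enormous for a cell firing at 100 pA. Use 5 to 10 pA steps or a ramp, and express changes relative to baseline.
4. Cultures or cytokine delivery may vary. Colour the points by rat, culture age and aliquot. If whole days failed, use fresh single-use aliquots with 0.1% BSA, check the perfusion, and keep culture age constant.

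For Monday, show every cell's before and after values, those diagnostic plots, and the difference between groups with its confidence interval, accounting for rat. The paired change in the group without inhibitor is your best evidence on whether IL-1β worked, although separating it from drift needs a vehicle time control. Label any subgroups as exploratory, and don't select responders after unblinding, since that manufactures an effect.

Before repeating the drug comparison, establish IL-1β (around 10 ng/ml) against vehicle in small cells, and use that spread to set your sample size. If it remains unclear, stain for phospho-p38 after 15 to 30 minutes of exposure to see whether your neurons respond at all.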